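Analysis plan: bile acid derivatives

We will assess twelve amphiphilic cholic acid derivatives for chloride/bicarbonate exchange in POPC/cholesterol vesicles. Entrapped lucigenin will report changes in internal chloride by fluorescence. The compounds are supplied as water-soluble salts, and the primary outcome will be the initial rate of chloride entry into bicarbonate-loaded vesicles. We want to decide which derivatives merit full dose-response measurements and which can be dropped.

No derivative will be classed as inactive on an aqueous addition alone. Certain urea-carboxylate amphiphiles move chloride in POPC electrode assays when delivered in DMSO, though reportedly not when delivered in plain water. Some of them are about equally potent from DMSO and 95:5 water/ethanol in a pH-gradient assay. Because experience differs between laboratories, and our compounds and readout are different, we will test for a solvent effect directly.

Screening will start from 5 mM DMSO stocks at 10 mol% relative to lipid. One derivative giving a clear response will then be measured in triplicate, on a single vesicle preparation, from 5 mM stocks in DMSO, water and 95:5 water/ethanol. Stocks will be examined for undissolved material, and every rate will be corrected with a blank of the same solvent and volume.

An aqueous stock may be adopted if its corrected rate is at least that from DMSO. All tables will state stock solvent and concentration. Derivatives reproducibly above blank will advance, and the rest will be dropped only after testing negative from DMSO.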